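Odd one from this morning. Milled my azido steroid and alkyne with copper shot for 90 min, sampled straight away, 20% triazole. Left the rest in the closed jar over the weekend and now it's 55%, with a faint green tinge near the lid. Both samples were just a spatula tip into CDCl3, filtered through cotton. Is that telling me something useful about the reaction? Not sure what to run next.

Yes, it suggests that the reaction keeps going without milling. My best bet is that milling mixes the solids and sheds fine copper, then air and moisture slowly generate the active Cu(I). The green tinge fits oxidation onward to Cu(II), though it doesn't prove that oxidation is the slow step. The mixture may simply need time to diffuse and react.

Check the sampling first. Cotton passes dissolved copper and fines, so the reaction can continue in CDCl3, and one spatula tip may not represent the jar.

1. Mix the remaining powder and take three samples from different spots. Immediately shake each in ethyl acetate with aqueous EDTA, wash again, dry and evaporate cold for NMR. Agreement near 55% means the ageing is real, scatter means poor mixing, and consistently lower values suggest reaction in the tube.

2. Mill a fresh batch for 90 minutes, quench a sample, remove the shot and split the powder between vials. Keep one under air, one under nitrogen and one under air at 40 °C, then sample at about 4, 24 and 72 hours. Slower conversion under nitrogen points to copper oxidation. Similar rates suggest that enough catalyst has already formed, in which case warming may be all you need.

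3. Alongside that, mill a small batch with 5 mol% Cu2O or CuI added. A big jump at 90 minutes means you were short of active copper.

4. If that changes little, add ethyl acetate or ethanol at about 0.25 µL per mg of reactants, since crystalline steroids often need some help with mobility.

5. To keep shot as your only copper source, mill with the liquid, with and without one equivalent of sodium ascorbate. It can help even with metallic copper, possibly by turning surface oxides into Cu(I) and keeping it reduced. Bulky partners can still need 6 to 8 hours, so compare at equal times and continue while conversion rises.

If you mainly want product, try 5 mol% CuI and the liquid together, mill for 90 minutes and leave it overnight. Any stalled material can be finished with copper sulfate (10 mol%) and sodium ascorbate (30 mol%) in THF and water. Record the delay between milling and quenching from now on, because it counts as reaction time.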